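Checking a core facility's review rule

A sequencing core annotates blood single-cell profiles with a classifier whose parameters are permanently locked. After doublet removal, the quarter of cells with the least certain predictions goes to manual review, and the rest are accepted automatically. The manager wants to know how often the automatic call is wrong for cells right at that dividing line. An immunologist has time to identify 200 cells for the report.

Draw 200 cells at random from a narrow band around the dividing line, have them identified blind, and report the fraction miscalled with a binomial confidence interval.

Sampling near the 75th percentile of uncertainty causes trouble when the labels will train a classifier. On doublet-filtered data, it tends to teach the model less than random sampling would, so training labels should go to the most uncertain cells. This classifier, however, is locked. The labels only measure its error at the line, and cells near the line are the right sample for that purpose.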